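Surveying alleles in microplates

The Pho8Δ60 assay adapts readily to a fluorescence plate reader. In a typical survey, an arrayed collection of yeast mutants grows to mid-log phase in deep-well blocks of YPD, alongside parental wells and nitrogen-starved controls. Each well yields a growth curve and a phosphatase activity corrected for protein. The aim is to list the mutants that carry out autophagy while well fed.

Include a nondividing duplicate of every block. Proliferation thins out activated reporter so quickly that true positives can read as parental, even at identical growth rates. Starved wells barely divide and cannot reveal this weakness.

Bring the duplicate to 200 mM hydroxyurea, which stops division without shutting off TORC1. Read it at the outset and at four and eight hours, pooling wells if necessary. Score mutants whose activity climbs while the parent's holds steady. Because support for this approach is narrow, retest hits in flasks and confirm that Sch9 remains phosphorylated.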